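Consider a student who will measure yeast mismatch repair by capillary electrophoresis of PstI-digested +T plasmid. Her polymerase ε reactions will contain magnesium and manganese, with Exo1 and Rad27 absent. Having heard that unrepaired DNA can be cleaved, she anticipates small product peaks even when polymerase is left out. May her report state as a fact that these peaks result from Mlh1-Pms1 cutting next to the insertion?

Peaks of this kind appear when two nicks lie close together on opposite strands. PstI supplies one, on the insertion-free strand of the unrepaired site. A second within five nucleotides of the mispair usually lets the duplex break, and sizing the pieces in a capillary does not reveal that repair was skipped.

That much can be written as fact. Mlh1-Pms1, however, is only the probable source of the second nick, because the DNA or protein preparations may introduce nicks of their own.

To test the attribution, she should repeat the polymerase-free reaction with endonuclease-dead Mlh1-Pms1, changing nothing else. Peaks that vanish implicate the endonuclease, whereas peaks that remain direct attention to the substrate, digest or protein purity. Whatever their source, their raw percentage belongs beside that of the complete reaction, since counting all product as repair risks inflating a weak result. A CC mispair would lessen the problem.

Until that test is done, she should write that the peaks reflect cleavage of unrepaired DNA, probably enabled by Mlh1-Pms1 nicking.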